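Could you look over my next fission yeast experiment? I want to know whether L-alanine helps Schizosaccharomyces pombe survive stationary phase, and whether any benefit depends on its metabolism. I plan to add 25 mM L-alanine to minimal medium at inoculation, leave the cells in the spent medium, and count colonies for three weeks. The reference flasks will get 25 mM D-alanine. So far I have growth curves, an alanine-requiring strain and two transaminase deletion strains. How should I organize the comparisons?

Your only reference flasks contain a large dose of a compound that could itself affect survival. In budding yeast, D-serine can extend lifespan at 10–30 mM, though less than L-serine, while doing nothing detectable at 5 mM. That evidence covers one strain and medium, so you must find out whether alanine has any such threshold in your organism.

1. Above all, add untreated flasks. Alongside them, run both isomers at 5, 10, 20 and 30 mM, with at least three independent cultures each.

2. Calculate mean lifespans and three differences, with confidence intervals, at every dose. L minus untreated is the total benefit. D minus untreated tests your reference compound. L minus D is the stereospecific advantage. Your current design gives only the last, which understates the total if D-alanine helps.

3. See whether D-alanine supports your alanine-requiring strain in medium lacking L-alanine. Growth would suggest conversion to the usable form. Failure would show that it cannot replace the nutrient, while leaving degradation and other activities possible.

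4. Measure pH and acetic acid separately in the spent medium, since one can change without the other. Even if D-alanine changes neither, only its survival curve can tell you whether it affects lifespan.

5. Test the deletions at a dose where only L-alanine works, if you find one, and then at higher doses. A high dose can bypass a genetic requirement that is clear at a low one. Compare each mutant with its own untreated cultures, because deletions can shift lifespan. Also check that glucose restriction still extends its life.

If D-alanine does help, include an osmolarity-matched control to assess osmotic effects. Leave the mechanism open, including whether high-dose L-alanine shares it, and repeat the dose series if you change the medium.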